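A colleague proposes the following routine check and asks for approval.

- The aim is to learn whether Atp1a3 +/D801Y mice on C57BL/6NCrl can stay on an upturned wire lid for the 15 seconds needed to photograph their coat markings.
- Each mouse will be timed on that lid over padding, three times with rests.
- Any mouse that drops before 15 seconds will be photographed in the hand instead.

Timing alone is the right measure for this plan. Cage-top time misleads when a normal result is taken to mean normal motor function, since these mutants can hang about as long as wild types and still fall much sooner from a thin rod. Here, though, the only question is whether each mouse stays on the lid long enough for a photograph, and the plan measures exactly that. How it holds on, or how it would fare on a rod, would not change the decision. Go ahead as written.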